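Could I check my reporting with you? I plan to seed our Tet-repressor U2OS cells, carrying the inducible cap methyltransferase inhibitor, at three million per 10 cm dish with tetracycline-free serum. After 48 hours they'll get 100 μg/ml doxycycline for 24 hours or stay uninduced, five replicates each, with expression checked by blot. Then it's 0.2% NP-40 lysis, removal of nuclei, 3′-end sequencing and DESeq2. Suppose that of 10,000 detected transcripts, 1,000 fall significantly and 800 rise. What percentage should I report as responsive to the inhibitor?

The arithmetic gives 1,800 of 10,000 transcripts, or 18%, but attributing these to the inhibitor requires that doxycycline alone changes few of them. The two groups differ in both inhibitor expression and drug exposure, and neither the blot nor DESeq2 can separate these.

Tet-repressor systems are normally fully induced by about 0.1–1 μg/ml. The planned 100 μg/ml, roughly 200 μM, is at least a hundred times higher and well above the concentrations that inhibit mitochondrial translation. Over 24 hours it is likely to activate the integrated stress response and slow growth, raising ATF4 targets and lowering proliferation transcripts. This could readily alter hundreds or thousands of transcripts, comparable to the entire result. Five replicates would detect those changes efficiently.

No percentage can therefore be assigned to the inhibitor from this design. The supportable statement is that 18% changed after induction with 100 μg/ml doxycycline, with 10% falling and 8% rising. If the dose is a typo for 100 ng/ml, the concern largely disappears. Otherwise, the experiment should use the lowest dose giving full induction, probably 1 μg/ml or less, alongside identically treated parental Tet-repressor cells. The percentage to report is then that of transcripts with a significant cell line by treatment interaction.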